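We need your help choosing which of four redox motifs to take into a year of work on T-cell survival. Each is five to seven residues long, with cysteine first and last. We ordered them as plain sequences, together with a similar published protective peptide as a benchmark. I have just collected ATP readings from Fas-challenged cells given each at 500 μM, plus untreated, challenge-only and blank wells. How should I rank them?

Postpone the ranking until you have tested the peptides with acetylated and amidated ends. Plain orders normally arrive uncapped, and peptides with terminal cysteines can severely damage cells in that form even when the capped form protects. Expect toxicity and little rescue on your current plate, including from the benchmark. Its winner might simply be the least harmful compound.

1. Inspect all five certificates. Free ends appear as H- and -OH, and caps as Ac- and -NH2. Compare the benchmark with its published methods, since papers often shorten a capped peptide to its sequence.

2. Replace uncapped material with capped material, and add capped cysteine-to-serine analogs. Repurifying the old stocks or dissolving them freshly is no substitute.

3. Give each peptide alone at about 10 to 600 μM, using the screen's medium, density and duration. Include the uncapped lots, because the warning rests on slight evidence and the harmful dose is unknown. Compute viability as 100 × (treated − blank)/(untreated − blank), and drop doses below roughly 90%. Where you see damage, add catalase to test whether peroxide contributes.

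4. Reduce the capped peptides with dithiothreitol for 30 minutes at 37°C, using at least one equivalent per disulfide. Settle the amount by measuring free thiols with Ellman's reagent, correcting for the reductant's own signal. Give all controls the same carryover.

5. Apply each peptide at the same time as the Fas stimulus. The serine analogs test whether rescue needs thiols, but they cannot establish that the cysteine versions are safe.

6. Record ATP and membrane integrity, since less staining without preserved ATP may mean that death is merely delayed.

Rank the capped candidates by rescue on both readouts at matched, tolerated doses. Titrate again if the project moves to another cell type or death stimulus.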